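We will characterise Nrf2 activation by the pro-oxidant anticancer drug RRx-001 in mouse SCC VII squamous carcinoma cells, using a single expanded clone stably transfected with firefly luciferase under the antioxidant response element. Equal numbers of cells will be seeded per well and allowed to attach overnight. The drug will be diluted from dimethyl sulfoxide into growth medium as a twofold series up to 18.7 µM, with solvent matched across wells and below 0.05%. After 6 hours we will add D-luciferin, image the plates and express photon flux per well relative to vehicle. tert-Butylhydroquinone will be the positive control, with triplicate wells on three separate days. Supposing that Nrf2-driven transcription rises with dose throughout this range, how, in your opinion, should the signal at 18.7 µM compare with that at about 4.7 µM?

The matched solvent, positive control and independent repeats are sound, but photon flux per well depends on both the reporter made per cell and the number of cells still able to produce light. Seeding equal numbers only controls the starting point.

Could the drug injure enough cells in six hours to matter? That is too short for growth inhibition to have much effect, but RRx-001 is a thiol-reactive electrophile that depletes glutathione and is cytotoxic at roughly low micromolar concentrations in longer assays. At 18.7 µM, acute oxidative injury within hours is a realistic prospect. Cells need not have died or detached to go dim, because they must translate the luciferase and supply the ATP it uses. These losses would be greatest at the highest dose and could outweigh the extra transcription. Neither vehicle normalisation nor tert-butylhydroquinone would correct for them.

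I would measure viability and ATP in parallel wells at six hours, and ideally include a constitutive firefly reporter treated identically. Measuring Hmox1 or Nqo1 mRNA at the upper doses would check transcription independently of light production.

You therefore cannot count on a brighter signal at 18.7 µM. I would expect the curve to flatten or turn down, quite possibly leaving that signal below the one at 4.7 µM, although the size of the loss needs measuring. Such a drop would not by itself mean weaker Nrf2 activation.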